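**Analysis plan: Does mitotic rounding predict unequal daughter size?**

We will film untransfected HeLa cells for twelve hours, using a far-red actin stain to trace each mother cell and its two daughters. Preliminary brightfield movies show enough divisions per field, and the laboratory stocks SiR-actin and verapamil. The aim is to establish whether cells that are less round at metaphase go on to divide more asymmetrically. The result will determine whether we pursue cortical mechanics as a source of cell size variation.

The association is interpretable only if labelling leaves shape alone. SiR-actin stabilises filaments and can produce aggregates and blebs in HeLa cells at 100 nM over six hours. With verapamil, blebs can appear within one hour. Because uptake is uneven, heavily stained cells might have both irregular outlines and distorted daughters, creating a false relationship.

1. We will label with SiR-XActin, a distinct probe that binds roughly 100-fold less tightly. We will start at 1 µM in culture medium for two hours at 37°C, with no verapamil.
2. We will image without washing and supplement all replacement medium with probe, because the label leaves cells rapidly.
3. Before collecting data, we will run a fourteen-hour pilot, covering staining and filming, with 0.5 µM, 1 µM and solvent alone. We will select the lowest dose that outlines most cells seen in transmitted light.
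4. We will compare circularity and blebbing between stained and control cells in transmitted light, and examine the fluorescence for aggregates and thickened fibres. Transient polar blebs in anaphase are acceptable. Blebbing throughout rounding, or in many interphase cells, will require revised conditions. Normal division timing will not count as a pass, since shape can change without a delay.
5. We will calculate metaphase circularity as 4π × area / perimeter². This is sensitive to blebs, since a perimeter 10% longer at the same area reduces it by 17%.
6. We will define asymmetry as the absolute difference between daughter areas divided by their sum, measured at a fixed time after anaphase onset. We will regress it on circularity, accounting for culture batch, and check the relationship in solvent-only cells.

The support for this probe comes from its developers, and the circularity bias from SiR-actin is inferred rather than measured. We will therefore report our control comparison alongside the main result.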